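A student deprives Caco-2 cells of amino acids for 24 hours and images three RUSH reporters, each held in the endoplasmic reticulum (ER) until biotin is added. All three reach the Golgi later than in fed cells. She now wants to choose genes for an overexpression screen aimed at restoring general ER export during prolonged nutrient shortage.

**1. Do these results justify the screen?**

Not yet. All three timings include biotin uptake and unhooking, so slower release could delay them together.

**2. What should she measure first?**

She should compare fed and starved cells using a cargo released from FKBP aggregates and an endogenous cargo needing no trigger, such as knock-in tagged ERGIC-53. Both can look normal after prolonged starvation while RUSH remains delayed.

**3. Which outcome supports screening?**

All three assay types must slow. Otherwise, she risks screening against an effect specific to her reporters or their release.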